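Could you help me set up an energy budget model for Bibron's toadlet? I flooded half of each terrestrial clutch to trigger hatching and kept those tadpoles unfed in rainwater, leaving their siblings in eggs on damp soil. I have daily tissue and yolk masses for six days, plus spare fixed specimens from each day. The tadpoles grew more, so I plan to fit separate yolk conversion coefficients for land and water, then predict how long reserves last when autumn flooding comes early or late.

Open those spare specimens before fitting anything. Tadpoles can fill their guts within two days in apparently clean water, and your aquatic coefficient would absorb any resulting growth, making reserves seem to stretch too far. Score yolk, foreign matter and feces at each age, with unhatched siblings as the reference. Fit conversion only to the days before foreign matter or feces appear, since discarding gut contents cannot undo growth from digested food. If no interval qualifies, repeat with earlier sampling. How much such feeding adds is unmeasured, so there is no standard correction to apply.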